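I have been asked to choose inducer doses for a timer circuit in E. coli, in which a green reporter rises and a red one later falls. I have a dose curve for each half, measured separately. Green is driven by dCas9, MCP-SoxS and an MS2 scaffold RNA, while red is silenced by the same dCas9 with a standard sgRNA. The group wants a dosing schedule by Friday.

Any schedule built from those curves assumes that the halves stay independent, and I doubt they will. Plain sgRNA seems to win dCas9 away from scaffold RNA, so the dose that silences red could also remove much of the green activation. The sgRNA needs no target to do that.

The repressor therefore needs rebuilding before I fit anything. I will move its spacer onto the activator's scaffold, using b2 with one 3′ MS2 hairpin for both. Its site stays downstream of the red promoter, where recruited SoxS should not prevent repression. Both guides will now bind MCP-SoxS, so I must supply enough while watching the background. Matched guides can still saturate dCas9, so I will keep doses moderate.

Labs differ on how much this matters, and the affinity gap is only inferred. I will read both colours with neither guide, each alone and both, then repeat with a targetless repressor. If that control lowers green, I will reduce its expression and recheck red silencing. Friday's schedule has to be provisional until I have new curves.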